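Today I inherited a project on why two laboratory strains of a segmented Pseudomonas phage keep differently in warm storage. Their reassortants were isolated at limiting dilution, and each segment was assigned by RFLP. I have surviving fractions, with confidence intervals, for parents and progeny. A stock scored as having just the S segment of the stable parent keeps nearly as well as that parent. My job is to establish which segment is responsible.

My first thought is S, but that assumes the tube holds one genotype with unaltered parental sequences. Dilution can deliver several particles to a culture, and a digest can lose a substantial second population through uneven amplification or a faint band. It also says little about mutations.

The most useful thing I can do is sequence all three segments from the very passage that went into the storage test, alongside our parental stocks. I must read the raw traces, since a consensus hides mixtures. Both alleles at several sites along a segment would indicate one, even if the other segments are clean.

Sanger traces generally reveal a minority only at around 15–25%, so I will measure my own limit for each segment with known parental blends.

Next I need to know how much stable phage could mimic this result. Survival is additive, so the proportion is f = (observed − low)/(high − low), with low and high being the parents' surviving fractions on a linear scale. For the observation I will enter its lower confidence bound. A stock that is one fifth stable phage would sit only about 0.7 log10 below the stable parent, which could pass for "nearly as well". I can dismiss mixture only if f clearly exceeds my detection limit. If the assay allowed regrowth or saturated, much less could suffice.

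The other essential job is to plaque-purify again, then genotype and retest several subclones. Disagreement would suggest a mixture.

Finally, I will list all differences from the parents. Subclones share founder mutations, so I want independent crosses and the reciprocal genotype too, remembering that even these can inherit variants from a parental stock.

I do not know how common these problems are in this phage. Until survival follows S across verified clones, I will write that S is implicated, with mixture and additional mutations unexcluded.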